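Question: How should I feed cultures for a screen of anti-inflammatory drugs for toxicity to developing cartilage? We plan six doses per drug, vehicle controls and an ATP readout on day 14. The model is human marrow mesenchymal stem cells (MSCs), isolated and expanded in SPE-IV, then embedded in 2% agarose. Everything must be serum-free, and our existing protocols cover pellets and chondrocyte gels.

Best answer: Whichever protocol you borrow, either the cells or their arrangement will be new to it. A stripped-down medium that sustains one combination can fall short in another, perhaps because some cells depend on touching neighbours or a surface.

Your combination has that weakness. Insulin-transferrin-selenium pellet medium can leave these MSCs dying in agarose by day 10, even though chondrocytes cope. Your vehicle wells could have so little signal left that drug toxicity becomes impossible to measure.

Make up the chondrogenic medium with 5% SPE-IV, which keeps the cells viable and able to differentiate without introducing serum. Use it in every arm throughout, feeding daily for three days and then every two to four. Don't assume albumin-containing ITS+ will substitute, as the protective component is unidentified. Support for the dose is limited, so before screening, compare intact drug-free gels with and without it by live/dead staining around day 10.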